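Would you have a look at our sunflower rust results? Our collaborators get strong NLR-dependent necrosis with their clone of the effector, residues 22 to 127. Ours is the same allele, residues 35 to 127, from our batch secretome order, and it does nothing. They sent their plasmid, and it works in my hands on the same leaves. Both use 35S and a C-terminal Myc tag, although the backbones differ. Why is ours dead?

The missing residues 22 to 34 are the likeliest reason. Those thirteen amino acids could form part of the recognition surface or be needed for folding and stability, particularly if they include a cysteine. Your batch design may have used a signal peptide prediction that cut into the mature protein. A 34-residue signal peptide is unusually long, and removing even a few residues too many can abolish recognition.

The other possibility is that your construct expresses poorly. Sequence the whole plasmid and check that an ATG was added in a good context and that the Myc tag is in frame. Then run an anti-Myc blot of both versions at two days, without the NLR, using a high percentage gel and a 0.2 µm membrane for so small a protein. Comparable bands point to lost recognition, whereas a missing band could mean either instability or a vector problem.

The decisive test is to put 22 to 127 in your backbone and 35 to 127 in theirs, then infiltrate both with the NLR beside the originals. If necrosis follows the longer insert, it's the truncation. If it follows their backbone, switch vectors. You can carry on with their plasmid meanwhile.

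If the truncation is responsible, other negatives could be false too. Recheck the start positions across your secretome order with both SignalP and PrediSi. Where they disagree or the cut lies beyond about residue 30, get the whole coding sequence and test it beside deletions five or six residues apart, starting near 20. Include both kinds, since some effectors are only recognised without their signal peptide.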